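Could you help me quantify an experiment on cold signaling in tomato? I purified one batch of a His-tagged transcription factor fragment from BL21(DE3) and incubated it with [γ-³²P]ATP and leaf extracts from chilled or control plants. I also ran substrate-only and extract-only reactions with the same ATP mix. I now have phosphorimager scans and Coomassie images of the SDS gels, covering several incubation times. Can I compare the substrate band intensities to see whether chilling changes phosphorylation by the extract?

Yes, you can compare them directly. Bacterially made substrates cause a false signal when the host has phosphorylated them and the readout detects all phosphate, as a Phos-tag shift does. Your readout is ³²P, which could only have come from the ATP you added. Any phosphate attached in E. coli is unlabeled and invisible to the phosphorimager, so this comparison needs no phosphatase pretreatment or repurification.

Here is how I would proceed.

1. Confirm that the reactions being compared had equal substrate and extract protein, with the same ATP concentration and specific activity. Compare chilled and control samples on the same gel and exposure.
2. Choose a scan without saturated pixels. Locate the fragment using the Coomassie image, draw equal boxes around its bands and subtract local background.
3. Inspect the controls. The substrate-only lane should be essentially blank. If an extract-only lane has label at the fragment's position, subtract that signal from the matching complete reaction.
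4. Divide each corrected signal by the Coomassie intensity of the fragment in that lane to allow for loading differences. Check that neither extract has degraded it.
5. Plot the normalized signal against time, and fit a slope for each extract over the range where incorporation is roughly linear.
6. Compare the chilled and control slopes, using extracts from separate plants as replicates. Report the ratio with its uncertainty.

Any sites already occupied could lower total incorporation, but they cannot create a radioactive band, and your single batch offers both extracts the same available sites. Describe the result as relative net incorporation into this fragment. It reflects all the kinases and phosphatases in the leaf extract, so attributing a change to one enzyme would take a separate experiment.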